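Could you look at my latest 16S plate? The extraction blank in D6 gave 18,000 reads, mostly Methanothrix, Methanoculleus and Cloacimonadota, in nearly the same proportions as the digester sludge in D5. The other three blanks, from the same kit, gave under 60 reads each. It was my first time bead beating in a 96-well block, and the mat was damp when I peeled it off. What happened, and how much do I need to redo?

Almost certainly, sludge lysate leaked from D5 into D6 during bead beating or when the mat came off. Those are typical digester organisms, their proportions match the neighbouring well, and the damp mat suggests a poor seal. Three clean blanks argue strongly against the kit. A pipetting slip during cleanup or PCR is the runner-up, and index misassignment is unlikely at 18,000 reads.

You may only need to redo a few samples, but check the rest of the plate first. Map each sample type's distinctive ASVs onto the layout, and look for them fading into adjacent wells, especially around D5. Clean blanks are reassuring if they sat beside rich samples, much less so in a quiet corner. The read count itself doesn't imply a large leak, since stray DNA in a blank has no competition.

To locate the step, run 16S qPCR on the original D6 eluate alongside D5 and the clean blanks. If D6 is well above the other blanks, the transfer happened during extraction. If it is clean, just remake the libraries from your existing DNA.

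For an extraction leak, I'd re-extract D5, the samples surrounding D5 and D6, and anything your map flags, using original material. Other high-biomass samples are probably fine for community comparisons, but redo any low-biomass ones. Repeat the whole plate if the mat was damp all over, mixing appears in several places, or your samples are too similar to reveal it. Don't subtract the blank's ASVs, because they are real members of your sludge.

Next time, wipe stray beads off the rims, avoid overfilling, seat a fresh mat with a roller and clamp the block evenly. Spin it down before peeling slowly. A practice run with dye and buffer in alternating bead-filled wells will show whether the seal holds. If it still leaks, bead beat in screw-cap tubes and move to the plate for cleanup.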